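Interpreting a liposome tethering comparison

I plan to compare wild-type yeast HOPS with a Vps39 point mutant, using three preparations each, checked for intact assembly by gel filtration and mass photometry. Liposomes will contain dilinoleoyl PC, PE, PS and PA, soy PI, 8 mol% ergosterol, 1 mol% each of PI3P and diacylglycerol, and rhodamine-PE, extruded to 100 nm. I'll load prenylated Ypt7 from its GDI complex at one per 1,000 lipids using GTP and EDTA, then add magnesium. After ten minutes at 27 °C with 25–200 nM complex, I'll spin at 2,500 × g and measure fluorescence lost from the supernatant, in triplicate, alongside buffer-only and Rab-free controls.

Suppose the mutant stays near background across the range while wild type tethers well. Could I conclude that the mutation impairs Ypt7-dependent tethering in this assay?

I start with what the mutant complex meets on leaving its stock tube: dilution to nanomolar concentrations and ten minutes at 27 °C. If it fell apart, I could mistake an assembly defect for a tethering defect. However, mass photometry normally examines complexes at similarly low concentrations, and gel filtration supports it across three preparations. A subtle local folding change remains possible, but that would be one way the mutation impairs tethering, so it would not overturn the claim.

Next I follow Ypt7. EDTA removes magnesium and loosens its hold on GDP, GTP enters, and added magnesium secures it. The prenylated, GTP-bound protein stays on the membrane because GDI binds it poorly. With no GAP present, hydrolysis should be slow over this incubation. Incomplete loading would affect both complexes, and good wild-type tethering above the Rab-free control would show that enough active Rab was available.

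Could HOPS bypass the Rab? It can bind acidic lipids and PI3P, and Vps41 senses curvature, but the Rab-free control measures that contribution directly. Magnesium-induced clumping or oxidation of the dilinoleoyl lipids could also alter the liposomes, yet neither readily explains a difference between proteins on the same membranes, and buffer-only samples would expose spontaneous pelleting.

Finally, I consider the spin. Single 100 nm liposomes should remain suspended at 2,500 × g, while large clusters sediment. The mutant might form small or fragile clusters that escape detection, so a background signal need not mean that it cannot tether at all. Failure across an eightfold concentration range would still indicate impairment.

I would go ahead as planned. Given that result, with wild-type activity depending on the Rab, I am fairly confident you could conclude that the mutation impairs Ypt7-dependent tethering in this assay. The risk of being misled looks low, since your wording claims neither a specific binding defect nor a loss of function in cells.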